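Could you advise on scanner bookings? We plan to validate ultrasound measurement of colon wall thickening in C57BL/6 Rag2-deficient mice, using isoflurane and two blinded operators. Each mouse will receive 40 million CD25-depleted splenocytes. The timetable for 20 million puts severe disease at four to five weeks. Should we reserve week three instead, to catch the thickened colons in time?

Your calendar assumes that more of a cell mixture does the same thing sooner. But populations that regulate one another can settle into a different state once one becomes numerous enough, with no change in the injected ratios.

For your inoculum, that state is health. Doubling to 40 million brings conventional CD4 cells to around 6 million, enough to rebuild regulatory T cells with help from B cells and leftover CD25−Foxp3+ cells. Colitis may never arrive, and you could mistake normal colons for an insensitive scanner.

Go back to 20 million splenocytes, checking by flow cytometry that this delivers about 3 million CD4+CD25− cells. Book a baseline and weekly scans through day 28, with histology straight after the last. If you still want the larger dose, pilot it next to the smaller one, and see the day 28 sections before reserving any scanner time for it.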